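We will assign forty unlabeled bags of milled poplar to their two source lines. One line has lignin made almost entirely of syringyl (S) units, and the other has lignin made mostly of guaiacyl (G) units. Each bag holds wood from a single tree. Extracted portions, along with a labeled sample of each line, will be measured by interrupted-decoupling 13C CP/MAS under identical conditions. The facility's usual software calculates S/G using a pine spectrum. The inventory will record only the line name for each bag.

The analysis will use the facility's usual pine subtraction. That calculation causes trouble when poplar ratios are needed as numbers, or when similar samples must be ranked, because it gives around half the HSQC value and shrinks the range. Such work calls for peak fitting and, since findings vary among labs, a local comparison of both methods with HSQC to settle disagreements.

Here the two lines lie at opposite extremes, every sample is measured alike, and the only output is a name. Subtraction separates clearly high from clearly low samples under those conditions, so fitting would not change an assignment.

We will scale the pine spectrum to each poplar spectrum at 148 ppm and subtract it. The remaining signal near 153 ppm will represent S, and the scaled pine contribution will represent G. Integration limits will be the same throughout, including for the two labeled samples. Each bag will then receive the name of the labeled sample whose ratio it groups with.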